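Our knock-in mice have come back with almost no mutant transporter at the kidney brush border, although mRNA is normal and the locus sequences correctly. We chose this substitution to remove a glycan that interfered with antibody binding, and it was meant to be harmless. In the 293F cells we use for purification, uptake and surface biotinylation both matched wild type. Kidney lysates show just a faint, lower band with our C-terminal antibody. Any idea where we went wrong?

Most likely the transporter needs that glycan for folding or stability in kidney, and overexpression in unpolarised 293F cells hid this. The lower band is expected without the glycan, so its faintness is the real clue.

Run Endo H and PNGase F digests on kidney membranes, and stain sections alongside wild type.

- ER staining, with any remaining glycans Endo H sensitive, suggests misfolding and degradation.
- Endosomal or basolateral staining with mature glycans suggests failed apical delivery or retention.

The replacement residue itself could also be responsible. Before making another mouse, compare substitutions at the asparagine and the serine/threonine at low expression in filter-grown OK or MDCK cells, checking that your original mutant fails there. If all fail, keep the glycan and change antibody, or deglycosylate samples before staining.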